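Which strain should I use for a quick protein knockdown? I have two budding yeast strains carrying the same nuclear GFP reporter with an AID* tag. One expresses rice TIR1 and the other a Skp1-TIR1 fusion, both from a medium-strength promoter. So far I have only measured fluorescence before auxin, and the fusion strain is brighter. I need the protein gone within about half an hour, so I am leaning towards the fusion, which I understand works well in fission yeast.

Best answer: Readings like yours arise because plain TIR1 degrades some target without auxin, roughly a third, while the fusion largely spares it. That protection costs speed. Although tethering Skp1 ought to help ligase assembly, in S. cerevisiae it can weaken degradation. Expect nuclear clearance in roughly twenty minutes with plain TIR1 and two hours with the fusion. Use plain TIR1 if you can tolerate the lower baseline. The evidence is limited to reporters, so confirm by adding 1 mM NAA to both strains and sampling every few minutes.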